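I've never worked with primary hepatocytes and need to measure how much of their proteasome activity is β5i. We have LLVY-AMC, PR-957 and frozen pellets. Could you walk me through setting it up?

I'd measure LLVY-AMC cleavage across a PR-957 titration, with a fully inhibited control to subtract other proteases, which matter in liver. You'll need epoxomicin for that, or bortezomib. Expect a modest β5i share in unstimulated hepatocytes. Include spleen, PBMC or interferon-γ-treated cell lysate as a positive control, and standard proteasome or β5i-negative lysate to show where constitutive β5 starts responding.

Thaw pellets on ice in about 100 µL per million cells of 50 mM Tris pH 7.5, 250 mM sucrose, 5 mM MgCl2, 1 mM DTT, 2 mM ATP and 0.025% digitonin. Leave out protease inhibitors and SDS. After 10 minutes, spin at 16,000 g for 15 minutes at 4°C, collect the supernatant from beneath any fat, and measure protein by Bradford.

In a black plate, put 5 to 10 µg protein in 90 µL of the same buffer without sucrose or digitonin. Run triplicates of vehicle, PR-957 in threefold steps from 1 nM to 10 µM, 1 µM epoxomicin and a no-lysate blank, with DMSO matched. Preincubate for exactly 30 minutes at 37°C, since inhibition increases with time. Add 10 µL of 1 mM LLVY-AMC and read every two minutes for 45 minutes at 360 nm excitation and 460 nm emission. Try a few lysate amounts first to check that rates scale with protein and the signal stays in range.

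Subtract the epoxomicin slope from all the linear slopes. Estimate the β5i share as the fraction of vehicle activity lost at the highest dose that spares your standard control. Liver contains β1-β2-β5i intermediate proteasomes, which can need more PR-957 than immunoproteasomes, so a dose that just blocks the positive control may leave β5i activity that you'd count as constitutive. The shift is uncertain in tissue, but suspect it if activity keeps falling between those two doses. If you can get that purified intermediate, confirm that your dose fully blocks it. Otherwise, treat your estimate as a lower bound. If there's no clear window, check residual β5i activity with Ac-ANW-AMC in the hepatocyte lysate itself, or separate the subunits on a gel with an activity probe.

Report the result as PR-957-sensitive LLVY activity, since the two subunits cleave this substrate at different rates. Save some lysate for β5i and CD45 blots too, because a few contaminating immune cells can supply much of a small signal.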